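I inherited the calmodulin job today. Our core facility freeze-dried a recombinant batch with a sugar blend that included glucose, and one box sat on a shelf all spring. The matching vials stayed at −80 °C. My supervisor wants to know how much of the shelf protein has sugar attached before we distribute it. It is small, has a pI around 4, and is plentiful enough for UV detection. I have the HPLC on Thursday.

Most people would grab a boronate column and copy the stock recipe of 250 mM ammonium acetate plus magnesium. I see the appeal, since protein and ligand are both negative. Yet that salt can make unglycated protein adsorb, and I could condemn good vials. Perhaps repulsion normally prevents the sticking, although that explanation is untested.

After size exclusion, I will therefore try just 100 mM ammonium acetate at pH 8.6, which ought to hold most of the glycated molecules. The freezer vials are my guide. Running both sets, I will step the salt down to minimize their binding and back off when repeats scatter.

I also need everything off the column, so I will use 400 mM sorbitol and see whether more adds area. For each set, I will write down the bound peak's share of the total blank-corrected 280 nm area.

Can I trust numbers developed for one fungal enzyme? I need intact masses first. Abundant +162 Da protein in the flow-through would argue for more salt, while sugar-free protein in the eluate would mean I am still overcounting.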